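When something appears where nothing was before, must it be new? Photograph the nerve terminals in a young mouse's cortex on successive days, and you'll see apparent births and deaths. But the fluorescent spots can move within minutes, so simple relocation gets entered in your turnover figures.

Now think of RNA sequencing. A read differs slightly from the genome, and the software improves the fit by placing its halves on two nearby repeats. You have just discovered an intron that doesn't exist. Both analyses explain a commonplace discrepancy by announcing a novelty.

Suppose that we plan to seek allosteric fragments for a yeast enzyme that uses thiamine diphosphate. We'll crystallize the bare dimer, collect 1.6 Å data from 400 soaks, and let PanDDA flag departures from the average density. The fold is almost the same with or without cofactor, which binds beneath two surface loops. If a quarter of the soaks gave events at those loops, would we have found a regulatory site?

Once again we are equating difference with arrival, and anything that varies by itself will pad the count. The loops could be our travelling spots, and a fragment modelled into their density would be our invented intron. We might spend months on a site that binds nothing.

In an NAD enzyme, loops loosened by the missing cofactor can overwhelm PanDDA despite beautiful diffraction. For our enzyme, that is grounds for suspicion and a test. Analyze about 40 crystals given only solvent, since events on the same loops there cannot be fragments. And as we don't need the cofactor pocket, our default should be to co-crystallize with saturating thiamine diphosphate and its magnesium partner, aiming above 95% occupancy. If the explanation holds, the loops should become ordered and their false events should subside.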